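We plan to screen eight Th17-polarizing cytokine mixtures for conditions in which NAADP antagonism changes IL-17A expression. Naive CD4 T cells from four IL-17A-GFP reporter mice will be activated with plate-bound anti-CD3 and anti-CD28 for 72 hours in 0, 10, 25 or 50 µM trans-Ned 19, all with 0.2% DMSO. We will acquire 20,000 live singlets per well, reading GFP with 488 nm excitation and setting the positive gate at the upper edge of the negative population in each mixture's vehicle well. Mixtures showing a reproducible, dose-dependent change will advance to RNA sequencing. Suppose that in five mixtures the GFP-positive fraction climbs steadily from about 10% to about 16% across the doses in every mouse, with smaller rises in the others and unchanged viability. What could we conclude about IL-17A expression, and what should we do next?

Your result would be reproducible, but the gate measures green light, and several things besides IL-17A could increase that.

Solvent is matched, and unchanged viability with live-singlet gating argues against dying cells or doublets. A real increase is plausible, since dampening calcium signaling can weaken strong TCR stimulation in a way that favors Th17 differentiation. Slower division of GFP-negative cells could also raise the positive fraction without inducing anything, and acquiring a fixed 20,000 events would hide that.

The more immediate problem is that Ned 19 is itself fluorescent and accumulates in acidic compartments. It is excited mainly in the ultraviolet, which counts against interference at 488 nm, but does not exclude a weak signal after 72 hours at up to 50 µM. Treatment could also increase cellular autofluorescence. Because your gate sits at the edge of the vehicle negatives, a small shift in background could carry several percent of cells across it. That would be dose-dependent, occur in every mouse and spare viability. Differences among mixtures would not rule it out, because cell size, lysosomal content and the number of cells near the gate may differ too.

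You could therefore conclude that Ned 19 increases the fraction of cells above the vehicle gate, but not yet that it increases IL-17A expression, or that NAADP is involved. Your existing histograms will offer a clue: a sliding negative peak suggests background, whereas a stationary one with more distinctly bright cells suggests biology.

Before sequencing, I would repeat the dose series in two responding mixtures with reporter and nonreporter cells side by side, setting each gate on nonreporter cells given the same mixture and dose. Confirm any remaining rise by IL-17A ELISA, normalized to viable cell counts, and advance only conditions that pass both checks. Given the rise in all eight mixtures, I lean toward much of the effect disappearing, but only at somewhat better than even odds.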